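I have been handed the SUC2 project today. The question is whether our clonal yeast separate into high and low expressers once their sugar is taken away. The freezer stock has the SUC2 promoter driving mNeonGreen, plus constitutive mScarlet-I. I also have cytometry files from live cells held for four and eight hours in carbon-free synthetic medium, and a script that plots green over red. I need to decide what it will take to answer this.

First I need to put mScarlet-I behind SUC2's promoter and read it as red height over forward-scatter height. Without glucose, part of the culture will become strongly acidic. mNeonGreen fades in those cells while mScarlet-I holds up, however alike their catalog pKa values look. The existing script could give me two peaks from perfectly even expression. Dividing by a control median would only slide both peaks along, and a reversed color pair would make acidic cells look induced.

I'll check that the new construct responds to low glucose, then discard doublets and budded cells. Size won't account for all general expression, so I want constitutive strains of each color starved alongside. Red must follow scatter and give one peak after division. The green control will show whether the suspected artifact appears in our hands.

I'll also include pHluorin2 in the new strain, with no mNeonGreen. At both times I'll fit two Gaussians to its violet/blue excitation ratio and compare normalized red between groups, bearing in mind that they grow differently too.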